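The sugars on a viral coat protein can look more complete than they are. Purify a soluble version with a shape-sensitive antibody, and you catch a subset with fewer vacant sugar sites, possibly because those molecules fold better. Repeating the purification repeats the bias. Any method that catches some forms more readily than others gives a portrait of its own preferences.

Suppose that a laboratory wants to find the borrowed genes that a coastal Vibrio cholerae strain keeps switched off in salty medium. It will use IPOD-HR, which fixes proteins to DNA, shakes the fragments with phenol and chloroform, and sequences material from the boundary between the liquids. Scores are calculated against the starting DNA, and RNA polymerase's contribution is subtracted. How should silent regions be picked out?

Once again a catch must speak for a population, and whatever is hard to catch will seem rare. The liquid boundary does the antibody's job. If some protein-coated DNA avoids it, a search for high scores will dismiss that DNA as uncoated. The protein chemist needs another purification route, but here comparison with the starting DNA already reveals what has gone missing.

As it happens, V. cholerae's AT-rich borrowed regions, overlapping sites of the silencing protein H-NS, often appear as broad valleys, probably because the complexes move elsewhere during extraction. The hills are silent too, but richer in GC and metabolic genes. The laboratory should search for both, starting with stretches of about a kilobase or more, and list them separately. Each valley should show little transcription, and must be visible before the polymerase subtraction, which can carve false valleys at heavily used genes.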